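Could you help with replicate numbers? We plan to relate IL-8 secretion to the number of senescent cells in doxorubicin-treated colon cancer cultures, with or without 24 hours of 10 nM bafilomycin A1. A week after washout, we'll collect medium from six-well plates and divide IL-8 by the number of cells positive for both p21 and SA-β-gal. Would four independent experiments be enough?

Look at your denominator first. It requires a marker made by cellular machinery that you perturb in only one arm. If a perturbation silences a required marker, cells drop out of the count without changing state, and every replicate repeats the error. Worm geneticists meet this pattern in a mutant whose germ cells enter meiosis yet, for unknown reasons, lack the customary marker. That stain alone suggests a complete block.

Your vulnerable marker is SA-β-gal, a lysosomal enzyme activity. A week after this bafilomycin pulse, staining is almost absent, probably because the enzyme remains disrupted, while cells stay enlarged and p21 stays high. You would divide by a tiny number and report an enormous rise in secretion per senescent cell. Also requiring p21 cannot restore the excluded cells.

Take SA-β-gal out of the definition. In parallel wells, count enlarged, p21-positive cells that stay negative after 24 hours of EdU, setting size and p21 thresholds at the untreated 95th percentile. Support this with propidium iodide measurements of cells above 4C per dish. Validate the imaging score against SA-β-gal in the doxorubicin-only arm, then use its variation between pilot experiments to choose your replicate number.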